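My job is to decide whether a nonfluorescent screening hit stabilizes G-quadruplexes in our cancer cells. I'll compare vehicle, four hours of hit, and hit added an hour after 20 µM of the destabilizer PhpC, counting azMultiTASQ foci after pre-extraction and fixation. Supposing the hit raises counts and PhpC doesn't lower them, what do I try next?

Glowing compound aggregates would be the usual suspect, but this hit doesn't fluoresce. The weak point is that I'm treating my challenge reagent as a pure off switch. A reagent that also generates signal can refill whatever it removes, leaving real interference invisible. If PhpC does that here, I could discard a genuine stabilizer as off-target.

And it can: with this stain, PhpC alone may multiply nuclear foci by about 1.5 and cytoplasmic foci by about 4.5. The evidence is sparse and there is no established explanation, so I need my own figure.

My next run will therefore include five hours of PhpC without the hit. I'll use the lowest subtoxic hit dose that reliably raises counts, since PhpC binds weakly. In each compartment I'll measure the hit against vehicle, and the combination against PhpC alone. I'll call it suppression only if the second increase is consistently smaller, both proportionally and in foci gained.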